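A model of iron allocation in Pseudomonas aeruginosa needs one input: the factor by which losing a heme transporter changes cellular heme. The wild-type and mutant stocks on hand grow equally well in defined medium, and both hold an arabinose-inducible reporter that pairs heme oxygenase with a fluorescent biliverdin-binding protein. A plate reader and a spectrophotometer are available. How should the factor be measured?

Begin by observing that both stocks contain a tool that acts on the quantity sought. A shared disturbance cancels from a ratio only if both groups respond in proportion. Mouse egg cells given extra chromosomes, for example, can tolerate fluorescence filming worse than controls do, possibly through light damage, so identical filming exaggerates their division defect.

Here the disturbance is an enzyme that degrades heme, and the potentially more sensitive group is the mutant. Its heme can fall below wild type with the reporter present yet exceed wild type otherwise, perhaps because the promoter leaks. How often this happens is unknown, but the model could receive a decrease where an increase belongs.

Withholding arabinose does not make these stocks sensor-free, and changing instruments leaves the cells the same. Prepare empty-vector versions of both genotypes and grow them alongside induced and uninduced reporter cultures, with matched heme supply and harvest time. Measure heme per unit biomass by pyridine hemochrome, and confirm by porphyrin fluorescence with an unheated blank subtracted. If the assays agree, enter the empty-vector ratio of mutant to wild type in the model.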